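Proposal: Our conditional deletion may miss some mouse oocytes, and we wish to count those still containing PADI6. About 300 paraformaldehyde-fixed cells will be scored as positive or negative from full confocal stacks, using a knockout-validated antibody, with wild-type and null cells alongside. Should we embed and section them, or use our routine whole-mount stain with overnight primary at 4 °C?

Review: The second route includes a lengthy incubation, during which components that are not firmly anchored can rearrange. For PADI6, overnight staining, or even overnight storage beforehand, can leave a bright cortex around an empty-looking centre, probably through protein movement. Accounts from different groups conflict, so a localisation project should stain promptly for an hour at room temperature and check against delayed cells.

To mislead, though, the ring must be read as a location or an amount. You ask only whether protein is present. A ringed cell and a uniformly bright cell both count as positive, and a cell without PADI6 has none to rearrange. Sectioning would add labour and risk losing oocytes without improving that decision. Use your routine overnight whole mounts, and score them against the controls as proposed.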